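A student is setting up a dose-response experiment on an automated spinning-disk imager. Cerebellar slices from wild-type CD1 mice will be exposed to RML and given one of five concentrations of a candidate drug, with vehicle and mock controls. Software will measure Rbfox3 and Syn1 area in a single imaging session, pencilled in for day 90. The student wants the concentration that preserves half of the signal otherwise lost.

Question 1. What would day 90 probably show?

The curve would be flat even for an effective drug. Prion load has levelled off by then, but degeneration follows about two months after the plateau, roughly as in living mice.

Question 2. When should the session take place?

Move it to day 168, ideally adding day 140. Good cultures can survive that long.

Question 3. What must be checked before fitting?

Infected vehicle slices must show less signal than age-matched mocks, since evidence for the timing is limited. Otherwise, the experiment is inconclusive.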